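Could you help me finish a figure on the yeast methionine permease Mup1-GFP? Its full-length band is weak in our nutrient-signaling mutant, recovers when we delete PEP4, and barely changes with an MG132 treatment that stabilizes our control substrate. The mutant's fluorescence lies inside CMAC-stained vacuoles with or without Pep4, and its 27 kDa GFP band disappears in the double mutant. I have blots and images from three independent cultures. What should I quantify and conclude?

Conclude that Mup1 is degraded in the vacuole. Rescue by PEP4 deletion is ambiguous when a protein, typically a soluble one, recovers without evidence of getting there. Your permease visibly reaches the lumen and releases GFP in a Pep4-dependent way, so the standard reading holds.

Normalize full-length Mup1-GFP to a loading control, and calculate free GFP / (free GFP + full-length fusion) for every strain. Plot each culture as its own point, place the CMAC overlays beside the blot, and include the MG132 control. You can finish with the data you have.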